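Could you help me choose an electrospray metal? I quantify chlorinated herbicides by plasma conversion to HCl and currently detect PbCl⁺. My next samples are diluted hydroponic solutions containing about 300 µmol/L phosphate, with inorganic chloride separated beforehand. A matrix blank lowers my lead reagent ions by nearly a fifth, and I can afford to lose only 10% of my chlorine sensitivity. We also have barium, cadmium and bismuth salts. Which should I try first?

Try lead first, because it may already meet your requirement. In phosphate, its chlorine response falls only about a third as far as its reagent ions do, so I would expect a loss near 6%. The missing ions become PbH₂PO₄⁺, which probably continues to turn HCl into PbCl⁺. That expectation rests on limited work with model compounds, so test it.

Spike equal amounts of herbicide into your matrix and into clean solvent, subtract the unspiked signals, and compare the raw PbCl⁺ responses. If the matrix retains at least 90%, keep lead and divide sample results by that measured fraction. Dividing by the surviving reagent fraction would make them too high.

If lead fails, use aqueous formation constants to shortlist replacements. Look for a multiply charged metal whose first chloride log K exceeds both 1 and its nitrate value. Check nitrite binding too, and avoid strong hydrolysis, which leaves few reagent ions. Cadmium and bismuth are reactive, but expect lower sensitivity. Barium is unselective and would probably suffer much worse suppression.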